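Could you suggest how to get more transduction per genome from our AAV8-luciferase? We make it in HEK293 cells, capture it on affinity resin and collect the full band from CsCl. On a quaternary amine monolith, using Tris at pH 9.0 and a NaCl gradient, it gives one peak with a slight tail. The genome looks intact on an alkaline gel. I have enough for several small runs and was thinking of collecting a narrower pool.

Put 10 mM MgCl₂ in both gradient buffers before narrowing anything. Some full capsids expose the negatively charged VP1-unique region (VP1u) and appear to transduce less well. They band normally in CsCl and largely overlap the main peak without magnesium, so trimming removes them poorly. At 10 mM they form a separate late peak. The customary 2 mM is unverified for AAV8.

1. Equilibrate in 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188.
2. Load vector diluted in that buffer without magnesium, keeping conductivity low, then wash with complete buffer.
3. Run a linear gradient to about 250 mM NaCl and strip.
4. Neutralize promptly and pool the main full peak, excluding the late peak even if its A260/A280 looks full.
5. Confirm that reinjected fractions elute at their original conductivities.

Expect about a 1.2-fold gain at best if a sixth of the genomes elute late. Evidence for the potency difference is thin, so compare luciferase output at several matched genome doses.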